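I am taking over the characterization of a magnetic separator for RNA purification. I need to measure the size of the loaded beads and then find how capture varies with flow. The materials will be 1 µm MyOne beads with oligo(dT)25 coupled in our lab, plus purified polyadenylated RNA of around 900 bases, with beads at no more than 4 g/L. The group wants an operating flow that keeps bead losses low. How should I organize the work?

My first instinct is to use deionized water, since less salt should mean stronger repulsion. That instinct is wrong for these beads. Within minutes in water they build clumps several micrometres in size, even with vigorous mixing, while in stirred high-salt SDS buffer they stay single. A separator holds clumps more easily, so water could lead me to recommend too fast a flow.

Perhaps the RNA ties beads together, or perhaps coupling makes them sticky. I don't know which, or which feature of the buffer protects them, but I can plan without that answer.

First, I'll make enough lysis/binding buffer for feeds, priming and dilutions. A litre takes 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS, brought to pH 7.5.

Second, I'll ask whether anyone needs the RNA intact. Sonication could damage it, so in that case I'll disperse the beads before loading. Some oligo(dT) may come off, but they will bind just as much RNA.

Third, I'll use the probe on 0.4 L portions, delivering 52.3 kW/m³, or roughly 21 W, for one minute. That goes before every test and follows any storage. Chilled or frozen beads clump even in buffer, and I can't count on the stirrer to break them up. Nor does sonication make water usable, since the clumps form again.

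Fourth, I'll size a sample diluted in buffer and check that it is close to 1 µm.

Fifth, I'll do a short, stirred run at each flow and calculate losses from inlet and outlet bead concentrations.

Real lysates, washes and elution liquids will need their own size checks if we move on to them. For this job, I'll recommend the highest flow that meets our loss target with freshly dispersed beads in lysis/binding buffer.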